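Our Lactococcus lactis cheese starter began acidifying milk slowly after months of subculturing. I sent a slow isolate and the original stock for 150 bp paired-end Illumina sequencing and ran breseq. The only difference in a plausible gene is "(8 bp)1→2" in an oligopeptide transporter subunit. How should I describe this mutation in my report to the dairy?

With short reads, breseq can show an entire insertion sequence as just the few target bases duplicated when it landed, without naming any element. Lactococci carry active elements, some making 8 bp duplications, so report a probable kilobase-scale insertion interrupting the transporter. Genuine tandem duplications also occur, so check before finalising. Look for clipped reads entering opposite element ends from the two flanks. Then amplify isolate and stock with unique flanking primers, allowing extension for several kilobases. An insertion typically adds 0.5–2 kb, whereas eight bases barely shift the band.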